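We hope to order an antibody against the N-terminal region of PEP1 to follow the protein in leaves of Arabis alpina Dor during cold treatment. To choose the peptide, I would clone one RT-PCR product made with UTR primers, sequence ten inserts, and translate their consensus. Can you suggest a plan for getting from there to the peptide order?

Your clones will sample what the forward primer amplifies from Dor's two copies of PEP1 exon 1. Changing that primer reverses the majority, so your consensus could represent only a few percent of leaf transcripts, however many inserts you read.

Add a separate reaction with the same cDNA and reverse primer, trying a forward site just upstream of the start codon. Clone both products, tally them separately, and keep rare sequences. Match the forms to their genomic copies, translate both, and order a peptide that they share and that distinguishes PEP1 from related proteins.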